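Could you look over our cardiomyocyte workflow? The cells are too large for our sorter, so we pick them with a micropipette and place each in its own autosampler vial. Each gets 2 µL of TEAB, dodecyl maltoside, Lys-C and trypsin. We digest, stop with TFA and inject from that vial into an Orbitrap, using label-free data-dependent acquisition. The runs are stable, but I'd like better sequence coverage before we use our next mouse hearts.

I would change the digest before lengthening the gradient, because extra instrument time won't open disulfide-linked peptides. Make your cocktail fresh with about 1 mM dithiothreitol and add no alkylating agent. As soon as digestion ends, bring each vial to around pH 2 and refrigerate it. The acid holds off reoxidation until injection. Set cysteine to unmodified in your search, as the carbamidomethyl default would hide what you recover. Success varies between groups, so first run similarly sized myocytes with and without reductant, search them separately, and compare cysteine peptides and total coverage.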